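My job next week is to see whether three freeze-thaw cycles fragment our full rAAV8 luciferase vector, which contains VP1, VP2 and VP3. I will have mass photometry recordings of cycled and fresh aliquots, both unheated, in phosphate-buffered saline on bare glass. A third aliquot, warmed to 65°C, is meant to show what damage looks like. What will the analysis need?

Above all, I must extend the histograms below zero, where particles leaving the glass appear. Unheated full rAAV8 measured this way has a broad signal under 2 MDa, mirrored at negative masses, even when ultracentrifugation sees nothing smaller than a capsid. Integrating it could condemn a sound vector. Brief surface contacts are the likely source, though I cannot exclude traces of real material.

For each aliquot I'll divide negative capsid events by all capsid events, using matching mass windows. I'll also record plain buffer. If the spread needs vector and follows that fraction, subtracting the blank won't help.

My warmed aliquot is a poor yardstick. Heating these capsids drops departures from around two in five events to one in twenty or fewer, suppressing the spread. It can also release genomes near 0.7–1 MDa, so any distinct peak gets a Benzonase digest beside an enzyme-free control.

I'll reserve fresh and cycled material for sedimentation velocity ultracentrifugation, and blame freezing only if smaller species increase there.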